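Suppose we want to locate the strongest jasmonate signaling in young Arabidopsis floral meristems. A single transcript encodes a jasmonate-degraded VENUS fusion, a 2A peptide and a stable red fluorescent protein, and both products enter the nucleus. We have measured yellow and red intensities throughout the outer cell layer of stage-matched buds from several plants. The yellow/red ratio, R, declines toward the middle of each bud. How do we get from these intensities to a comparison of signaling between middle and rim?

Measure R across a matched nondegradable line first, under identical imaging conditions. The reason follows from how the intensities arise.

At position x, let production be P(x), the fraction of sensor escaping hormone-driven degradation be S(x), and all other effects on brightness be a(x) and b(x). Yellow intensity is P(x)S(x)a(x), and red intensity is P(x)b(x). Thus R = S(x)a(x)/b(x). Shared production cancels, but a/b remains, and a dip in it looks just like degradation.

Such a dip occurs at the center of Arabidopsis inflorescence meristems expressing degron-free VENUS-2A-TagBFP from pRPS5a. Other tissues and fluorophores need their own baselines.

In the control, S = 1, so R reveals a/b. Divide each control bud's ratios by its rim median, then average matched positions across plants to obtain B(x). The corrected sensor ratio, R′ = R/B(x), is proportional to S(x). Infer stronger central signaling only if its middle/rim ratio is convincingly below one when plants from both lines are bootstrapped.

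This correction is unvalidated and assumes that both lines share the same multiplicative bias.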